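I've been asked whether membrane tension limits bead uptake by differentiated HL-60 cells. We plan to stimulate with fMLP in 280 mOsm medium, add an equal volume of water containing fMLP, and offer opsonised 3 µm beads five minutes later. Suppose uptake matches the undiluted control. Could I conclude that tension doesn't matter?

I'd be setting something outside the cell and assuming that something within it follows. Living systems can absorb a moderate disturbance, and then a negative result says nothing about the variable of interest. Here I control osmolarity but want to talk about tension, so I might dismiss a regulator that I never moved.

Tension needn't rise in proportion to dilution. Stimulated HL-60 cells can keep their tether force and polarity at 140 mOsm, possibly through spare membrane or volume regulation, yet tighten and depolarise at 70. Labs' results are mixed, so I must check ours. I'll pilot one, two and three volumes of water at constant fMLP, pulling AFM tethers from the same cells before and five minutes after. Then I'll test uptake at the mildest dilution that reproducibly raises the force.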